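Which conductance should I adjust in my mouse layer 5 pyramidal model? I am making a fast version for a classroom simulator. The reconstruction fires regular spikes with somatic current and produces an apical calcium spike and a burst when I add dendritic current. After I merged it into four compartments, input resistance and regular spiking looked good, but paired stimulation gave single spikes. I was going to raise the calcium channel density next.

A neuron with somatic and dendritic spike generators fires according to the electrical distance between them. Merging branches shortens the tree. In pyramidal models that can remove bursts, whereas Purkinje models tend to lose tonic firing. With a short trunk, even extra calcium conductance may fail to bring the calcium spike back.

Work on length first. Put one long, narrow cylinder, with the dendrites' active and passive properties, between the soma and your three dendritic compartments. A length of 400 µm and a diameter of 3 µm make a first guess.

For each geometry, divide the full dendritic area by the reduced area, including the new cylinder. Multiply the original dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by that ratio.

Now scan both longer and shorter cylinders at your model's axial resistivity, since excessive length also removes bursts. Accept a length only if both stimulation protocols reproduce the reconstruction's somatic and apical behavior.

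This recipe comes from hand-tuned Purkinje modeling, so that comparison is your evidence that it transfers to your cell.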